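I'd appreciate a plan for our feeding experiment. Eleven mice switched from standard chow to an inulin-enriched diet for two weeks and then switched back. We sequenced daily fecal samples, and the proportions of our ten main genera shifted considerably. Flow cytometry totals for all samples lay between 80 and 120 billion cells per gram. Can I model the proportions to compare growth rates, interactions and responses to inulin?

Yes, an ordinary log-ratio Lotka-Volterra fit suits these data.

Trouble arises when total load varies so much that its variance, after scaling to a mean of one, reaches about 1. Growth estimates may then cease to track an absolute fit, while interactions hold up tolerably and perturbation effects best, although load multiplies interactions alone. Your range of 80 to 120 billion keeps that variance below 0.05, so treating load as constant is reasonable, and you can interpret all three sets of coefficients.

Add 0.001 to each proportion and divide by 1.01. For your reference, select a genus found in every sample whose daily log changes vary least. Regress each day's log-ratio changes on the previous day's proportions and a diet indicator. Use ridge, choosing separate growth, interaction and diet penalties by withholding whole animals, and confirm that held-out predictions outperform assuming no change.

Report growth and interactions as differences from the reference, and express inulin responses against the genus steadiest on that diet. As always, a small relative effect may not share the sign of the absolute effect.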